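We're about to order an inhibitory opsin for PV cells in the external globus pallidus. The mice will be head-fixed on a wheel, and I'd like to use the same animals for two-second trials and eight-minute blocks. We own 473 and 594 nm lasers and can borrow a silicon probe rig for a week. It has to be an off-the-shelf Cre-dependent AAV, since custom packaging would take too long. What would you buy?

I'd buy soma-targeted stGtACR2, which Addgene sells as ready-made Cre-dependent AAV1 (hSyn1-SIO-stGtACR2-FusionRed), plus a fluorophore control. It suits your 473 nm laser, shunts fast-firing cells well, and needs little light. Two-second trials should be easy, but eight minutes needs verifying because chloride accumulation can weaken inhibition.

1. Inject 150 to 200 nL per side at about 2 to 5 × 10¹² vg/mL, starting near AP −0.4, ML ±1.9 and DV −3.8 mm from bregma. Check spread in two pilot mice, since the neighboring reticular thalamus is full of PV cells.

2. Implant 200 µm fibers about 0.3 mm above the injections and wait four weeks. Book the probe rig for after that, with three or four wheel-habituated mice ready.

3. While recording, try 0.5, 1, 2 and 3 mW at the tip. Find the lowest continuous power that silences cells for two seconds, then test full blocks, comparing the first and last minutes. Some PV-negative neighbors should speed up through disinhibition.

4. Start with 15 to 20 seconds between trials and 15 minutes between blocks, adjusting to the recovery you see. Ramp the light down over 200 ms for trials and several seconds for blocks to soften rebound.

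5. Look for spikes at light onset, because soma targeting reduces axonal excitation without eliminating it. Record a control mouse too, as even a few milliwatts can affect firing through heating.

If onset spikes spoil the short trials, my second choice is Cre-dependent eNpHR3.0 with your 594 nm laser at 5 to 10 mW. It works well for seconds, but can cause rebound. Whether it holds for minutes varies between preparations, so give it the same full-block test. If stGtACR2 fails only in the long blocks, co-inject Cre-dependent hM4Di in the next cohort, accepting that suppression will then last hours.

Shield the ferrule junctions and use a blue masking light from the first training day, so the laser never becomes a cue to run or stop.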